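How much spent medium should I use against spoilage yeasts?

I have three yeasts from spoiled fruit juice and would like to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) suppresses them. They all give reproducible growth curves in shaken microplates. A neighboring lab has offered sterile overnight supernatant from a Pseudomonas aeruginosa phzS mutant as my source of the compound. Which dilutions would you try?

Get your filtrate from E. coli expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. The offered supernatant could lack 5MPCA, making sensitive yeasts look resistant. Grow the E. coli overnight in LB at 30 °C, maintaining selection with an antibiotic your yeasts tolerate. Labs disagree about production, so confirm yours by LC-MS. Add 5 mM dithiothreitol just before testing, then dilute twofold from full strength beside identically treated empty-vector filtrate. Reduction improves this mixture's antibacterial activity, but fungal doses and benefits remain unestablished, so titrate dithiothreitol and also test it alone.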